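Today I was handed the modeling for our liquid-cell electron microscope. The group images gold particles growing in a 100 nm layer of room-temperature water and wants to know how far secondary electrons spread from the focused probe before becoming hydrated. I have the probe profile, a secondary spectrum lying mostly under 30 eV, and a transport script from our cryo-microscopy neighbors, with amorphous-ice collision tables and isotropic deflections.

My answer will depend on how quickly slow electrons forget their direction. Our sample is liquid, and ice elastic values make that happen too slowly, so the borrowed script could draw a halo several times too wide. I could multiply the table by a constant, but no constant works across energies.

So I need elastic mean free paths derived from liquid microjets, along with the angular data belonging to them. I will set σ_el = 1/(nλ_el), using 33.4 molecules per nm³, pick polar angles by inverting the cumulative (dσ/dΩ)sin θ, and pick azimuths uniformly. My sampler should give back the liquid momentum-transfer cross section as σ_el(1 − ⟨cos θ⟩). The vibrational tables can stay.

Reports from other groups are mixed, so I want my own bulk-water tests before adding the cell windows. I will check photoinjection distances below 2.5 eV, the roughly 7–8 nm root-mean-square radiolysis separation at 8–14 eV, and approximate slowing-down ranges above a few hundred eV. Reproducing our neighbors' output would only show that we share assumptions.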